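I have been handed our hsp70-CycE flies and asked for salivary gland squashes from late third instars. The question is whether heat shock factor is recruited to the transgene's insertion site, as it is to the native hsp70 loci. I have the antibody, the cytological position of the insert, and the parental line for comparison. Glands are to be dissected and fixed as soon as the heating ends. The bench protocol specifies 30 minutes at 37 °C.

Does the temperature need changing? With this stock it would if I wanted nuclei entering S phase together. Then I would use 35 °C and wait 70–90 minutes, because 37 °C spreads out entry, probably through uneven recovery of transcription. But these glands are fixed straight after heating. There is no recovery period, and replication timing plays no part in the readout. I just need a strong heat shock response, which 37 °C provides. I will follow the protocol as written and stain unheated and parental glands alongside.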